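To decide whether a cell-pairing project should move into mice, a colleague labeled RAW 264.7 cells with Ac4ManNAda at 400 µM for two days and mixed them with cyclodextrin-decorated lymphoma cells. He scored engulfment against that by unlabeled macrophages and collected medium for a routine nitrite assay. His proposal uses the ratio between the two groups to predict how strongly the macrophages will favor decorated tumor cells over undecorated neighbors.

This ratio cannot predict selectivity, because every target carried cyclodextrin and the two macrophage groups were in different states. Adamantane labeling alone elevates CD11b and drives CD86 and F-actin about as high as LPS does. Such cells may also take up more bystanders. Nitrite would not reveal this, since labeling does not induce nitric oxide.

He should offer a single labeled batch three targets: undecorated cells, decorated cells, and decorated cells preblocked with amantadine. Decorated minus undecorated uptake measures recognition, and much of it should disappear with blocking. Separately, labeled minus unlabeled macrophage uptake of undecorated cells measures the indiscriminate gain. If that gain dominates, the case for targeting is weak.

To identify its source, he should stain for the three markers after cyclodextrin-free treatment with amantadine or adamantanecarboxylic acid at up to 800 µM, or ManNAc at 2 mM, normalizing to vehicle. Expect partial activation from the soluble cages and none from ManNAc. Acetylation and contamination remain open explanations, so he also needs 400 µM Ac4ManNAc and an endotoxin test. The mouse decision should wait, and any primary macrophages will need these controls repeated.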